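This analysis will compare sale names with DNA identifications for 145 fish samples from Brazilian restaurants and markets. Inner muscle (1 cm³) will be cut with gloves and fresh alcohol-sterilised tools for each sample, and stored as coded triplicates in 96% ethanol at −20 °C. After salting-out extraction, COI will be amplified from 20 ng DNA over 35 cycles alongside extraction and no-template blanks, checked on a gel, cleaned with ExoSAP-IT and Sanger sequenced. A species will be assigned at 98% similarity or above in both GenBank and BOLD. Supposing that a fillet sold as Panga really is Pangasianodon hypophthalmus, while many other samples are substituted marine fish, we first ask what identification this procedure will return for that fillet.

Let's follow the fillet through. Inner muscle in cold ethanol should give good DNA, and standard fish COI primers amplify this catfish well. Its barcode is well represented in both databases and distinct from those of marine fish.

Could we get another fish's sequence? Surface carryover from a market knife is largely removed by sampling inner tissue with fresh tools. Alcohol doesn't reliably destroy DNA, but Sanger sequencing reports the dominant template, so a trace would have to rival the fillet's own abundant mitochondrial DNA. That is very unlikely, and the blanks would flag widespread reagent contamination.

An outright tube swap could give us a clean but wrong sequence, which blanks would miss. However, that needs a specific handling mistake, and nothing in this coded workflow makes one likely. The many substitutions among other samples don't raise its probability, and the triplicates let us re-extract any surprising result.

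So we expect Pangasianodon hypophthalmus, at roughly 99–100% similarity in both GenBank and BOLD, comfortably above the 98% threshold. Some records may use the synonyms Pangasius hypophthalmus or Pangasius sutchi, which are the same species. We would score the fillet as correctly labelled Panga.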